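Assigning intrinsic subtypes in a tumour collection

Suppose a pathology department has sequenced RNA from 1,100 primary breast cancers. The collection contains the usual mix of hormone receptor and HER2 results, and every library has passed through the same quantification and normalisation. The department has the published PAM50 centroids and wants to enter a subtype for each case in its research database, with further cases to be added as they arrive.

PAM50 compares centred expression with each centroid, so every call depends on the reference used for centring. Conventionally, this is the gene-wise median of a random subset that is 60% oestrogen receptor positive. Subtypes overlap, however, and borderline tumours change sides when the reference moves slightly. Even with hundreds of tumours in the subset, expect two draws to disagree on about 5% of cases.

A second pass removes most of this dependence on the draw.

1. Build the conventional reference from at least 50–100 tumours and subtract it from the log2 data. Give every tumour the subtype with the highest Spearman correlation.
2. Using the entire collection, find m(g,k), the mean original log2 expression of gene g in preliminary subtype k.
3. Calculate r(g) = [m(g,1) + … + m(g,K)] / K for the K subtypes. Leave Normal-like out if it is scarce or missing in some runs.
4. Subtract r(g) from the original log2 values and assign subtypes afresh.
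5. Repeat the whole procedure from about ten random subsets and measure agreement between each pair of runs. Flag cases that switch or have two closely matched top correlations.

Steps 2 and 3 do the essential work. Means drawn from the entire collection hardly respond to a few changed labels, and equal weighting prevents the commonest subtype from dominating. With RNA-seq, disagreement typically drops to about 1%, although microarrays may remain less stable.

Store r(g) for later cases, provided they are quantified and normalised identically. A reference made from RSEM values should not be applied to FPKM values, and none should be built from a collection lacking a major subtype.

Repeatable calls are not necessarily biologically correct. They may differ from published labels in roughly a tenth of cases, since those labels had their own reference. Evidence that they predict outcome better is limited and retrospective, so test this against local follow-up before claiming it.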